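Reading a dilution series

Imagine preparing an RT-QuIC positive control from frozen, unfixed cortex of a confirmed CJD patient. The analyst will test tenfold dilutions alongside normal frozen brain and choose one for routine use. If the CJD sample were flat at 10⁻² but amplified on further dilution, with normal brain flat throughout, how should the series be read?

Concentrated frozen brain homogenate can inhibit RT-QuIC, and dilution relieves the inhibition while leaving enough seed to amplify. A different difficulty affects at least one assay of dewaxed, fixed brain, where concentrated cases still amplify and some negatives react too. That calls for fresh blades and a dilution chosen against many matched negatives. This cortex, however, was never fixed, sectioned or dewaxed, and its negatives are quiet. Read the flat wells as ordinary inhibition, and use a dilution well within the range that amplifies consistently.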